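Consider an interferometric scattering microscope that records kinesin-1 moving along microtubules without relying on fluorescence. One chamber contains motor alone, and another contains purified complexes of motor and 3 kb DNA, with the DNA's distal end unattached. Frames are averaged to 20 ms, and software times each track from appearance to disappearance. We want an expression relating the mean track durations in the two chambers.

Bare motors escape at rate k = 1/τ_bare. Negligible drag leaves detachment unchanged, which suggests equal durations, but tracks end only upon escape. Let slowly diffusing DNA convert a fraction p of escapes into rebindings too brief to resolve. Tracks then end at rate k(1 − p), giving τ_cargo = τ_bare/(1 − p).

Fit both chambers with one cutoff and solve for p. Provisionally expect tracks 35 to 50% longer, corresponding to p between a quarter and a third. Rebinding is unconfirmed, so check that shorter DNA lowers p. The factor does not apply to tensioned tethers, whose recoil makes detachments visible as backward slips.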